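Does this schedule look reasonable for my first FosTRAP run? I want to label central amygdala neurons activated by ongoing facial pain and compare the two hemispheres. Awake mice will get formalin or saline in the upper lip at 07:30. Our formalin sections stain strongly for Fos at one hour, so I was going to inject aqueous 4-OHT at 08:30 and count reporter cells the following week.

I would dose at 12:30 instead. Your Fos stain probably includes neurons responding to restraint and the needle, and early 4-OHT can label them for good. Even two hours after saline, expect extra labeling. By five hours it should be close to background, while formalin still drives the amygdala.

That interval is not a proven optimum, so try both injections with two-hour and five-hour waits against 4-OHT alone. Judge by contrast rather than total cells: you want saline near baseline and formalin clearly higher. Neurons active only during acute pain may escape labeling.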